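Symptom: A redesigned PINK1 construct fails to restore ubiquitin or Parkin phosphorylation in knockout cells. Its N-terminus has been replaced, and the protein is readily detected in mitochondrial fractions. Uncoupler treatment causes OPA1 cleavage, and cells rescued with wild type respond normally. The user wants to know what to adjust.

Likely cause: Reaching mitochondria does not ensure activation, so adding more DNA or uncoupler misses the probable fault. PINK1 appears to need both delivery through TOM and an intact N-terminal helix packed against its C-terminal extension.

Remedy: Inspect the targeting element first. A direct outer membrane anchor can produce abundant, uncleaved protein with no detectable activity, even in depolarized cells. Replace it with an HSP60, OTC or F1-ATPase beta presequence. Then inspect the junction, and restore any residues missing from Ile111 onward.

Verification: Express the original construct, HSP60–PINK1(111–581), wild type and D384A at controlled levels. After three hours in vehicle or 10 µM CCCP, probe for PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin. Scale each to a mitochondrial marker and then to treated wild type. Recovery when only the targeting has changed identifies the route as the problem.

Limits: Evidence on anchored PINK1 is sparse and inconsistent across laboratories. Reported Parkin recruitment does not guarantee detectable phosphorylation. Check both readouts across several expression levels before calling a construct inactive.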